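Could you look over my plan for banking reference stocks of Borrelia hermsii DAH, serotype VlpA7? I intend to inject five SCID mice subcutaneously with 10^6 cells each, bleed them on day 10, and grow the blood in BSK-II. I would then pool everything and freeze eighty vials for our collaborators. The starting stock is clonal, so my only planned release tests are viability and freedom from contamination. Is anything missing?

The day-10 bleed is what catches my eye. At that dose, most of those cultures will contain switched variants as well as VlpA7, because gene conversion at the vmp expression locus carries on without antibody. Both your release tests would pass such a mixture.

Start with a few mice. Keep some inoculum, bleed on days 3 and 10, and test every sample both fresh and after outgrowth. Amplify the expression locus, run it with and without HindIII digestion, and sequence it. Look for bands or peaks beyond those expected for VlpA7, with a deliberately mixed control to define your sensitivity.

If the inoculum already contains variants, try recloning it and repeat the check. If the blood is clean but its culture is mixed, try cutting the time in BSK-II. If variants show only on day 10, including in uncultured blood, try banking from about day 3, as long as you recover enough cells. If everything meets your standard, keep your schedule.

In every case, hold the five cultures apart until each is typed, and fill the vials only from those that qualify.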